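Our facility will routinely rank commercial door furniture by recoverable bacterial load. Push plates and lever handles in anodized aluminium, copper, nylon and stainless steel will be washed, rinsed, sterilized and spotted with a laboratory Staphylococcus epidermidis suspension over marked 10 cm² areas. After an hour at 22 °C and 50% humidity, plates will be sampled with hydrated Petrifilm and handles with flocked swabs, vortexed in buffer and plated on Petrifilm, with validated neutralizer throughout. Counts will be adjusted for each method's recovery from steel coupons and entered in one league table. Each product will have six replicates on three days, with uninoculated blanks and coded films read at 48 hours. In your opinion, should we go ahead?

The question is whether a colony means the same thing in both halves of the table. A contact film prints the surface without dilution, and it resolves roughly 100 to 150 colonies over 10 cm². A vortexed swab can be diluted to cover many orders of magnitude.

Crowding would be visible on the films, and a suitable inoculum can manage it. The less visible assumption is that the ratio between the two methods on steel holds for every other material. Is there a surface here on which the cells themselves would be in a different state? Aluminium, nylon and steel are largely inert, but copper spends the hour damaging them. Neutralizer stops further killing without undoing that damage, and steel coupons tell us nothing about how each method treats such cells.

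The direction and size of any difference cannot be worked out from this. They come from limited experimental evidence on copper, where pressed film can give orders of magnitude more colonies than a swab, although the methods nearly agree on steel. The likely, unproven explanation is that injured cells recover on gel but die during rubbing and vortexing. After our steel adjustment, a copper handle could therefore look far cleaner than a copper plate carrying the same load, on all three days.

I would not pool the methods. Swab both plates and handles, and label the table as load recoverable by swabbing, with zeros recorded as below detection. Run film and swab once on separate, equal areas of copper and steel plates, which will show how much the swab misses on our copper.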